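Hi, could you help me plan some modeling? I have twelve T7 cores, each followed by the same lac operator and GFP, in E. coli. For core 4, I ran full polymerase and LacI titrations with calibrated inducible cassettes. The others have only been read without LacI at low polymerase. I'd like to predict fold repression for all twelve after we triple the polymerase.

Your plan needs a moving floor. Excess LacI leaves leakage proportional to x = T/K_A (polymerase over core activation constant), so standard fits overpromise.

1. Adopt G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R for LacI.
2. Fit α, β, K_A and m to unrepressed core 4.
3. Extract K_R and n from its LacI transition, and δ = (floor − β)/x from its plateau. All twelve share these because they share the operator.
4. Calculate each remaining K_A from your low-polymerase readings, triple T, and predict. Spot-check one floor, as polymerase transfer has thinner support.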